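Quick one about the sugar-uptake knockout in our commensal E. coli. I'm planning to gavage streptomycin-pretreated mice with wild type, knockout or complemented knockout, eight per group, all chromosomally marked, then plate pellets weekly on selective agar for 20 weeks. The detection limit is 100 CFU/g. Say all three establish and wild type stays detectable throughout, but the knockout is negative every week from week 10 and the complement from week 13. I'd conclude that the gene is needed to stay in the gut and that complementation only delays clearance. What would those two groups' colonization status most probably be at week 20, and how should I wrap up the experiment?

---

Chromosomal markers make marker loss an unlikely explanation for the negatives, and continued recovery of wild type shows that the plating works. Eight to eleven negative weeks also rule out an occasional poor pellet. So shedding really would be below 100 CFU/g, but does that mean the strains are gone?

Streptomycin opens a niche temporarily. As the resident flora recovers, it competes for sugars, and a strain with an uptake defect should be squeezed hardest. Yet a shrinking population also needs less food, so it may settle at a level that a small refuge in caecal or colonic mucus can support. Cells shed from there would be diluted into a lumen where competitors suppress their growth. Repeated pellets would share that blind spot, although the long negative run does make true clearance credible in some animals.

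The complement matters too. Its disappearance three weeks after the knockout is not restoration of the wild-type phenotype. Imperfect expression or a secondary mutation could explain that, and if mice share cages and eat each other's pellets, the timing could partly be a cage effect. You could not yet assign the defect firmly to the gene.

My expectation, held with only modest confidence, is that both groups would still include mice colonized below your detection limit at week 20. I would record them as undetectable in faeces and test for a reservoir before ending the study. In half of each group, culture caecal and colonic tissue and contents with selective enrichment. House the rest singly and, provided your strains are resistant, give streptomycin again and plate for a week, confirming the genotype of anything recovered. Recovery by either route would mean the defect concerns abundance rather than the ability to stay. Claim clearance only if both come back negative.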